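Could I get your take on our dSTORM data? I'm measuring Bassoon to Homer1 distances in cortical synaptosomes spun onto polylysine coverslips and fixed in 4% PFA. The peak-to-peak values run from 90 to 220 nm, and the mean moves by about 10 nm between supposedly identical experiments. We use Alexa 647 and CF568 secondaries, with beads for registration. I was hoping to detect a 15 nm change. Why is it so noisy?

Most of the spread is probably orientation, since synaptosomes land at random angles and projection shortens the roughly 150 nm separation. I'd check these in order:

1. Keep only side views with two parallel bars, or use 3D localisation. A narrower distribution confirms the cause.
2. Exclude clumps and plate more sparsely, since the longest distances may be unrelated neighbours.
3. Check registration, which could explain the shifting mean. Label one target in both colours and aim for offsets below 10 nm.
4. Standardise spin, fixation time and antibody lots.

With a 30 nm SD, 100 synapses give a 3 nm standard error, so 15 nm is realistic. Process both conditions together, select blind, and start with about six to eight paired preparations, treating preparation as your n.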